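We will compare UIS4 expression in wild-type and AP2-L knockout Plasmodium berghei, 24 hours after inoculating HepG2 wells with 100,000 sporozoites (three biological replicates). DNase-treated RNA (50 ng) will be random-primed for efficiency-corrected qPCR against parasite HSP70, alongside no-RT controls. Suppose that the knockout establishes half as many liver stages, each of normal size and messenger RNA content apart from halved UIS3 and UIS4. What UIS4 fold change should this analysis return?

Let's start with what is in each well. We set the wild-type totals of UIS4 and HSP70 to 1. The knockout has half as many liver stages, each with half the UIS4, so its UIS4 total is 0.25 and its HSP70 total is 0.5. Nearly all of our 50 ng is HepG2 RNA, so those proportions carry through to the qPCR, where dividing by a parasite transcript removes the difference in parasite number.

Could deleting a transcription factor move HSP70 itself? If HSP70 per parasite also halved, we would see no UIS4 change at all. But we have supposed normal size and normal messenger RNA content apart from UIS3 and UIS4, so HSP70 per parasite is unchanged. Losing part of those two transcripts doesn't affect how much HSP70 we load, either.

We should also consider sporozoites that never invaded, because they are rich in UIS4 message and both lines start with the same inoculum. Equal carryover would pull the ratio upwards, and to erase the difference it would have to supply roughly half as much UIS4 as the wild-type liver stages do. That would be a serious concern a few hours after inoculation. By 24 hours, however, free sporozoites have largely died or been removed with the medium, while the established parasites have grown and are actively transcribing UIS4. With ordinary washing before lysis, we expect carryover to be a minor contribution.

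So we divide 0.25 by 0.5, and the analysis should return a UIS4 fold change of about 0.5, knockout relative to wild type. At near-perfect efficiency, UIS4 comes up about two cycles later and HSP70 about one cycle later, giving a ΔΔCq of about +1. That correctly reports the halving of UIS4 per parasite.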